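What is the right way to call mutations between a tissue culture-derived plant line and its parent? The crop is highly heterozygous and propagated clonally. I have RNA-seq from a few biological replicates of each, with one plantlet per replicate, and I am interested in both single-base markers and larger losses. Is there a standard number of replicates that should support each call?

For point markers, require all of them. For large deletions, one replicate deserves follow-up, provided neighboring genes agree. Clonal plantlets are sometimes chimeric or carry different deletions, so a replicate threshold can reject the very deletion most plants have.

Check each sample separately against sites consistently heterozygous in the parent, and flag stretches of full or partial allele loss. A few replicates reveal little about frequency, so genotype those stretches in DNA from dozens of plantlets and several tissues, including parental controls. Confirm that a copy is missing with DNA depth or digital PCR.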